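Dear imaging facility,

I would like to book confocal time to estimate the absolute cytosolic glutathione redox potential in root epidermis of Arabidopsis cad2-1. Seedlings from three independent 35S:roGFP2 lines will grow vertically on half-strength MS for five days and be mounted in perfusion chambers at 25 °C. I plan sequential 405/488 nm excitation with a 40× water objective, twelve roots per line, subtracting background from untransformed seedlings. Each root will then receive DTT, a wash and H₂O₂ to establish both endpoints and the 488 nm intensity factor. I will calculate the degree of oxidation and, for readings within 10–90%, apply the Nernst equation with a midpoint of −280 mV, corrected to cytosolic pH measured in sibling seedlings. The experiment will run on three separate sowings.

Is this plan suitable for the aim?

An absolute potential requires the probe to equilibrate with glutathione, remain within its responsive range and be calibrated correctly. Equilibration deserves attention because this roGFP2 has no fused glutaredoxin, and cad2-1 contains only roughly a quarter of the normal glutathione. However, endogenous cytosolic glutaredoxins catalyse the exchange, and the remaining glutathione should be sufficient. Slower equilibration would matter for rapid transients, but much less for the resting measurement proposed here.

The responsive range is also likely to be suitable. At a cytosolic pH near 7.2, the midpoint shifts to roughly −290 mV, and 10 to 90% oxidation spans roughly 28 mV on either side. Wild-type cytosol lies near the reduced limit, but lower glutathione makes the potential less negative and should move cad2-1 further into that window. Few roots should therefore be excluded, leaving little room for selection bias. Although the fluorescence ratio is largely insensitive to physiological pH, the midpoint is not, and measuring pH in siblings addresses this. A residual error of 0.1 unit would shift the estimate by roughly 6 mV.

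Calibration could mislead if the reagents failed to reach the probe, but the epidermis is directly exposed to the perfusate, and the wash prevents leftover DTT from consuming the peroxide. Obtaining both endpoints and the 488 nm factor in each root accounts for optical and expression differences. Autofluorescence at 405 nm is handled by the untransformed seedlings, while perfusion limits oxygen depletion after mounting. Untargeted roGFP2 also enters the nucleus, but glutathione exchanges readily through nuclear pores, so that signal should introduce little bias. Silencing of the 35S construct would mainly reduce brightness, which the ratio tolerates.

None of these concerns is likely to distort the result materially, so the experiment should go ahead as planned. Confidence is fairly high that it will give a sound estimate of the resting cytosolic glutathione potential, with a remaining uncertainty of roughly 10 mV, mainly from pH and the assumed midpoint.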